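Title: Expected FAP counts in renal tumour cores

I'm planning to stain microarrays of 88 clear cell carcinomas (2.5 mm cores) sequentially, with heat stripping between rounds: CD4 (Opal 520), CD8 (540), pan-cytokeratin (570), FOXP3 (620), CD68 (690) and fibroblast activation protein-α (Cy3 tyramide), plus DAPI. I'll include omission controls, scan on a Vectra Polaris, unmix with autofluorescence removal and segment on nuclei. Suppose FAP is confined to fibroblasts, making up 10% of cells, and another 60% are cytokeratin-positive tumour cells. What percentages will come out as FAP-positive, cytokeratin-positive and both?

Tyramide staining deposits fluorophore covalently around each antigen, so the dye remains when heat strips off the antibodies. All six labels are then imaged together, and unmixing assigns signal to markers by differences in their spectra. It has no information about which round deposited a dye.

Opal 570 and Cy3 have almost identical spectra, both absorbing near 550 nm and emitting near 570 nm. The Polaris cannot reliably separate them in tissue, so your cytokeratin and FAP stains will effectively be one colour. Autofluorescence removal and nuclear segmentation cannot restore the distinction.

You therefore won't recover the true values of 10% FAP-positive, 60% cytokeratin-positive and essentially 0% double-positive. Assuming both stains work, about 70% of cells will carry the shared signal. If you read that channel for both markers, roughly 70% will be called FAP-positive, 70% cytokeratin-positive and 70% both, these being the same cells. If you put both spectra into the unmixing library, the software will divide the signal unstably according to noise and small spectral differences. The percentages will then depend on your library and thresholds, probably with many false double positives that could be mistaken for FAP expression by tumour cells.

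Your omission controls should expose this if you leave out one primary antibody at a time. Without anti-FAP, tumour cells will still show signal in the Cy3 range, and without anti-cytokeratin, fibroblasts will still show it in the Opal 570 range. Those controls cannot correct the fully stained slides, however.

Before using the arrays, move FAP to a distinct fluorophore, such as Opal 650, or Opal 480 or 780 if your filters support it. Build the library from single-stained sections and confirm separation on spare tumour tissue. You should then get close to 10% and 60%, with a few apparent double positives where fibroblast processes touch tumour cells.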